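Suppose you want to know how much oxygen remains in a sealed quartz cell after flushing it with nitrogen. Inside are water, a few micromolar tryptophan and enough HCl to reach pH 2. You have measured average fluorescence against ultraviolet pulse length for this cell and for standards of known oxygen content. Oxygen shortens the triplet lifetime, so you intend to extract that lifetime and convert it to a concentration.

Notice that nothing in that cell is a buffer. Under those conditions, tryptophan brightens over about half a microsecond to ten microseconds, apparently because light shifts its protonation and recovery is slow. That obscures the very relaxation you need, and your oxygen estimate inherits the error. So repeat the experiment, standards included, with 40 millimolar HEPES adjusted to pH 2. Yes, HEPES at pH 2! It evidently still shuttles protons. At your highest power, check that the curve settles as you approach that concentration. Then fit your lifetimes and calibrate.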